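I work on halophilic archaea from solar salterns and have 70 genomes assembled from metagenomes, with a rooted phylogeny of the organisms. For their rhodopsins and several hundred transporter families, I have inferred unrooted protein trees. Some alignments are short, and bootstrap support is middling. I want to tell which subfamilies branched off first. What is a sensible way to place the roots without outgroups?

Most people would take the cheapest duplication-transfer-loss reconciliation, but that treats mistaken branches as real events, and your short alignments probably produce some. Haloarchaea also trade genes freely. When exchange is heavy, reconciliation favors roots near the tips and can approach random guessing.

Begin with minimal ancestor deviation (MAD), which tolerates both problems. For a trial root, find the ancestor a of each pair of tips i and j, and calculate 2d(a,i)/d(i,j) − 1, with d measured along the branches. The root with the smallest root mean square wins.

Next, reconcile each MAD-rooted tree with your organism phylogeny and count transfers. Given your support values, retain MAD above roughly one transfer per twenty tips. At or below that level, let parsimony choose the root, charging 1 per loss, 2 per duplication and 5 per transfer. This beats the customary transfer charge of 3, even in organisms that swap genes readily.

MAD does suffer when rates differ greatly among lineages, so treat the root as provisional if one rhodopsin subfamily evolves unusually fast.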